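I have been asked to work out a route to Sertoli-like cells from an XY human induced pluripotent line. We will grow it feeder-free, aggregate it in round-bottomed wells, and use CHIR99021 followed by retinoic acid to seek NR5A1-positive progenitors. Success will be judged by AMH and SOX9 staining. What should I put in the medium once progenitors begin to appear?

One pathway is being asked to help me early and keep quiet later. I cannot assume that cells forget an inducer when I take it away, and if it favours the wrong branch, I may have to oppose it actively.

CHIR99021 stimulates WNT, which is pro-ovarian. In the mouse ovarian somatic cell protocol, XY cells come out Foxl2-high, possibly through such a memory. If mine behave similarly, I could get progenitors with little AMH and wrongly blame the donor line. That is only a suspicion, since the mouse method is not established in human cells.

Still, it gives me a starting point. Mouse cultures become functional Sertoli-like cells by about day 8 when 20 μM IWR1 is added on day 4, with BMP4 kept at 20 ng/mL and FGF9 at 2 ng/mL, preferably in 10% KnockOut Serum Replacement. BMP's ovarian role in embryos does not prevent this, so I will retain it. I will titrate IWR1, including zero and 20 μM, and try several start times. If the idea transfers, WNT inhibition should give more cells positive for both AMH and SOX9, and fewer with FOXL2.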